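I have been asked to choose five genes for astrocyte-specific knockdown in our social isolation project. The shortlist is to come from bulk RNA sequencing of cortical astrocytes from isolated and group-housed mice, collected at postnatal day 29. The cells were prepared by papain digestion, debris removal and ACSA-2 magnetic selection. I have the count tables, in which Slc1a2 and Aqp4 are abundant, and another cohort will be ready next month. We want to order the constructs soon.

Before I rank anything, I need to know whose RNA this is. Abundant astrocyte markers only identify the majority cell type. At this age, such a preparation can be just 60% astrocytes, with a third of the cells being O4-positive oligodendroglia. They survive debris removal, and some probably bind the beads because they carry ATP1B2, the ACSA-2 antigen. An extra column would catch them again. If housing changes their share, I could end up targeting an oligodendrocyte gene in astrocytes.

I will treat the current list as provisional and remove O4-positive cells first in the next cohort. For up to ten million cells, subject to the datasheets, I will use cold PBS with 0.5% BSA, incubations at 2–8°C and ten-minute spins at 300 × g.

1. I pool about five mice per replicate, dissociate, clear debris and red cells, and block Fc receptors for 10 minutes.
2. I incubate with the datasheet dose of anti-O4 beads for 15 minutes, wash, spin and resuspend in 500 µL.
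3. I run this through a rinsed MS column on the magnet, **saving the flow-through and three 500 µL washes**. Any ACSA-2 beads added earlier would trap my astrocytes here.
4. I spin the saved cells, label for 15 minutes with 10 µL ACSA-2 beads in 100 µL total, wash, spin and resuspend in 500 µL.
5. I load a fresh column, wash three times, elute in 1 mL off the magnet, and repeat on another column.
6. I keep an aliquot, then pellet and lyse the remainder.

I expect roughly 85% astrocytes and 6% O4-positive cells. Those figures rest on little evidence, so I will first compare purity and yield in a suspension split with and without depletion, staining for ACSA-2, O4 and viability. Both housing groups then get that stain. Residual O4 well above 5–10% means titrating the beads or depleting again.

Some oligodendroglia will remain, and these beads leave microglia behind. No myelin or microglial gene earns a construct unless in situ hybridization puts it inside astrocytes.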